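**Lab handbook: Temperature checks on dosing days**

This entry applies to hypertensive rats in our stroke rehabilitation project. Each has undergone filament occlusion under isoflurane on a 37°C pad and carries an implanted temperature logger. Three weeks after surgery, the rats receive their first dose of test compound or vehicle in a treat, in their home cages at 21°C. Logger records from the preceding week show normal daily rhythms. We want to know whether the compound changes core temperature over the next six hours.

Use the ordinary comparison with baseline and vehicle. Rats can cool by 2–3°C when they move straight from isoflurane and a heated pad to an unwarmed cage, because thermoregulation recovers more slowly than consciousness. These animals had their anesthetic three weeks ago and are dosed awake, so that cause is absent.

1. Leave the cages in their usual places without heating mats. There is no anesthetic heat deficit to replace, and added warmth could hide an effect of the compound.
2. Dose both groups at the same time of day, because core temperature follows a daily rhythm.
3. Take each rat's baseline from the same clock hours on preceding days, since those records represent its normal state.
4. Log every five minutes for six hours and note the room temperature, so that brief changes are captured and can be interpreted.
5. Calculate each rat's mean change from baseline and compare compound with vehicle. The vehicle group accounts for feeding and disturbance, so a difference can be read as a treatment effect.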